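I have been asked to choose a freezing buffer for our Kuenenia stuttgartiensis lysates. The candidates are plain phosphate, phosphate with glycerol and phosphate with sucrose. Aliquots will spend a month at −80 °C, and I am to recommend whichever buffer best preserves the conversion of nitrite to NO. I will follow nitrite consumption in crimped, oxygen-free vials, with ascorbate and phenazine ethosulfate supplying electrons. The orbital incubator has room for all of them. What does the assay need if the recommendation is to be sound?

Above all, the orbital drive must be off. Kuenenia preparations show less activity in this assay when shaken than when left standing. Thawed lysates may be weak already, and giving away signal could leave me unable to distinguish a useful buffer from a poor one.

I do want plenty of gas space, which raises activity, most likely by letting inhibitory NO leave the liquid. I have no explanation for why shaking goes the other way, but I don't need one to choose the setting that gives more signal.

My procedure will be the same before freezing and after thawing:

1. I will measure protein in each lysate, then balance the glycerol and sucrose carried into the reactions, so that an effect on the assay cannot pass for protection in the freezer.
2. I will prepare anoxic 200 mM phosphate, pH 6.2, containing 1 mM ascorbate and 0.2 mM phenazine ethosulfate.
3. Each 20 mL vial will receive a final volume of 0.3 mL, with lysate at 20 µg of protein per mL. At that loading, unshaken crude extract keeps a steady rate for four hours.
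4. For each buffer and time point, I will set up three vials along with lysate-free blanks.
5. I will start the reactions with 0.5 mM nitrite, crimp the vials and stand them in the dark at 30 °C.
6. I will measure nitrite at zero, two and four hours, subtract the loss in the blanks, and divide the amount consumed by the time and by the 6 µg of protein per vial.

Each buffer's score will be its specific activity after thawing divided by its specific activity before freezing. Both numbers need the same incubation conditions, so I am booking the stationary incubator for both dates.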